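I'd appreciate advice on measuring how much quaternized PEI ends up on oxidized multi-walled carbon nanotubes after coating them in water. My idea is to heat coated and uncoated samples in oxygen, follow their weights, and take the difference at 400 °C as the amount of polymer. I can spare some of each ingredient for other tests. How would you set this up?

Use nitrogen elemental analysis for the amount. Tubes coated with quaternized hyperbranched PEI shed much more below 400 °C in oxygen than their nitrogen-derived loading and the uncoated control explain. Some nanotube carbon likely burns with the coating and would pass for polymer.

Remove unbound polymer by washing, then dry. Obtain nitrogen mass percentages, N, for the coated tubes, starting tubes and exact polymer derivative applied:

Polymer wt% = 100 × (N_coated − N_tubes)/(N_polymer − N_tubes)

Quote this as your estimated loading, and let the heating curves demonstrate only that a coating is there.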